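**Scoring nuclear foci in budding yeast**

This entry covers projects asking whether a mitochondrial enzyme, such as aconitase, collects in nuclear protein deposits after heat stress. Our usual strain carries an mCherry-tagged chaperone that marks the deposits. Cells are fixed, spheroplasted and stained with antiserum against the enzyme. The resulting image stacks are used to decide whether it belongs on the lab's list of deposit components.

Complete these steps before recording a negative. Skip them if the foci already stain and depletion confirms specificity.

1. Express a GFP-tagged enzyme with its epitopes intact and its mitochondrial import signal deleted, both with and without the marker. You need foci known to contain the enzyme, because excellent staining elsewhere cannot establish detection inside them.
2. Stain these strains alongside your samples with the same antiserum and a far-red secondary. Substituting an antibody against the chaperone would check entry while overlooking masked enzyme epitopes.
3. Confirm that diffuse fusion stains, since this shows that the construct is recognised. Include dim cells and expose native samples separately, because overexpression can dwarf their signal.
4. Select deposits by GFP, so that unstained ones are counted. Divide focus intensity by adjacent nucleoplasmic intensity in each background-subtracted channel.
5. Record "no detectable enrichment" only when antiserum tracks GFP there. Otherwise record "undetermined", and retest with different fixation or tag the native gene.

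This precaution rests on limited observations outside yeast. The control shows whether your antiserum is affected, but cannot establish native recruitment.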